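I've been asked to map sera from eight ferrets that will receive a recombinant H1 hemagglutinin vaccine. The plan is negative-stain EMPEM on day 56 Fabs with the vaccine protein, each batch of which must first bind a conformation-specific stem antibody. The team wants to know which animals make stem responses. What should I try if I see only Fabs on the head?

A misfolded stem is the obvious suspect, but the batch test excludes it. What bothers me is having only one bait for a mixed population. The commonest binders to a bait can dominate the picture, probably leaving rare ones unnoticed even though they recognize it perfectly well.

For me, the common binders would be strain-specific head antibodies, and the rare ones would be stem antibodies. I could end up labelling responders as nonresponders.

With HIV Env, the immunogen-matched trimer can miss antibodies to conserved sites that appear on a related trimer. The explanation is unproven, and for hemagglutinin I have only a suspicion, so I'll test it. I'll find a stable H1 trimer with a drifted head and a conserved stem, which these ferrets never received, and confirm that their sera bind it. Each animal's Fabs will go separately onto both proteins, with equal inputs and similar particle counts. If the probe matters, stem classes should appear on the drifted protein while staying absent from a repeated matched complex. I'll combine both maps for every ferret, and check remaining negatives by competition with the stem antibody.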